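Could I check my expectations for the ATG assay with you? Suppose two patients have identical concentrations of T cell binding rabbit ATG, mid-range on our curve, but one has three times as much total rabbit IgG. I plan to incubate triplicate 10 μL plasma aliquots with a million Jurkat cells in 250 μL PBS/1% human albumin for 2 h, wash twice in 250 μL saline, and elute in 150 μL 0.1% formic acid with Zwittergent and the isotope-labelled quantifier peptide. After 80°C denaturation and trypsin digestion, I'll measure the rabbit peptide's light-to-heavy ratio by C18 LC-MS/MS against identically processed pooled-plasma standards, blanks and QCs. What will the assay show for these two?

They should read essentially the same, both mid-range, with no threefold difference. The Jurkat step decides what gets measured: antibody that binds the cells stays with the pellet, and the remaining rabbit IgG leaves with the supernatant.

The peptide itself can't distinguish the two kinds of IgG, so let me think about what gets left behind. If you leave roughly 10 μL of 250 μL at each removal, the first spin and two washes give three 25-fold dilutions. That leaves less than a ten-thousandth of the unbound material. Even if only around one percent of the rabbit IgG binds T cells, tripling that residue adds very little.

Could plasma components suppress ionisation more in one patient? The same arithmetic leaves roughly a nanolitre of free plasma, so most of the background entering the instrument comes from cells, detergent and trypsin, which both patients share with your standards. The heavy peptide also co-elutes with the light one, so any suppression lowers both together and leaves their ratio intact. It would have to be severe enough to push the peaks towards the noise, and a mid-range sample has room to spare above your lowest standard.

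So I'd expect matching light-to-heavy ratios and calculated concentrations within ordinary assay precision, roughly 15%. The patient with more total rabbit IgG simply has a third as large a share of it able to bind T cells.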